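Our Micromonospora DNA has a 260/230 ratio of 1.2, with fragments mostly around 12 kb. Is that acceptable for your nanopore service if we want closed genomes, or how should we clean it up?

I'd clean it up before submitting. A 260/230 of 1.2 is well below the usual target of 2.0 to 2.2, and suggests polysaccharide, guanidine, phenol or EDTA carryover, some of which can reduce ligation and yield. Fragments of 12 kb will often close a bacterial genome, but Micromonospora has long, repetitive polyketide and peptide synthetase clusters, so a good share of reads above 20 to 30 kb makes closure much more likely.

First compare Qubit and NanoDrop concentrations, blanking with your actual buffer. Below about 20 ng/µl the ratio is unreliable, while a NanoDrop reading far above the Qubit suggests RNA or other contaminants.

For the cleanup, add 0.6 volumes of AMPure XP beads, mix gently for 10 minutes and wash twice with fresh 80% ethanol. Air dry for about 30 seconds, then elute in 10 mM Tris, pH 8, for 15 minutes at 37°C. Expect to lose 20 to 30%, and try one sample first. If the ratio stays low or the DNA is slimy, polysaccharide is likely, so use a CTAB and chloroform extraction at 0.7 M NaCl or above, then precipitate with isopropanol. Avoid aggressive short read elimination, which could remove much of this prep.

If you can regrow the strains, re-extracting is the better route to closed genomes. Harvest young mycelium before it darkens with spores, wash it well, and digest with lysozyme at 5 to 10 mg/ml for an hour at 37°C, with RNase A. Follow with proteinase K and SDS, then salting out or a Qiagen Genomic-tip. Use wide-bore tips, and avoid bead beating and vortexing.

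Aim to send 1.5 to 2 µg by Qubit at around 50 ng/µl, with a 260/280 near 1.8, along with your readings and a size trace. Request a ligation library, which preserves length better than the rapid kit, and 60 to 100-fold coverage, or roughly 400 to 700 Mb per genome.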